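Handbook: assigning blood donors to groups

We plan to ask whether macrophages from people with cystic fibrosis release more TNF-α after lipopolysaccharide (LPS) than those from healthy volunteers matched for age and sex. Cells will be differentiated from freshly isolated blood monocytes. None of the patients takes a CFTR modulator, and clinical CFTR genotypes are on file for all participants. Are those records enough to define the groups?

1. Assign groups by clinical genotype, because these cells have only their donors' own CFTR alleles. Genotyping misleads in gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, whose marrow-derived macrophages express a supposedly intestinal human CFTR transgene. Your participants carry no rescue transgene, so they need no screen for one.

2. Differentiate and stimulate matched samples together, including vehicle wells, so that handling is comparable and baseline release is known.

3. Average each donor's replicate wells, since people are the independent units, and compare TNF-α between groups as planned.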